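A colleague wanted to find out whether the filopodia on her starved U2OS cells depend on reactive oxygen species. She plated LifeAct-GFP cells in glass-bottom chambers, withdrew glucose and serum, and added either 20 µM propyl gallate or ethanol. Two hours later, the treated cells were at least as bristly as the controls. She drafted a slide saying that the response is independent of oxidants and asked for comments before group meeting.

The slide's conclusion does not follow. Propyl gallate enhances this response, probably because it mimics superoxide dismutase. Starved cells are thought to release superoxide, which crosses membranes poorly. Converting it to H₂O₂ provides more of the molecule that enters and signals. What matters most is to remove H₂O₂ itself, so she should repeat the work as follows.

1. Keep LifeAct, because fascin overexpression can inflate counts. Leave out antioxidant antifade supplements, which can dampen the response.

2. Rinse twice, then starve for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Run fed chambers too, and restore glucose in one starved group to separate its loss from that of serum.

3. Starve cells with and without 60 µg/mL catalase. This is the decisive comparison. Heat-inactivated enzyme is a useful check that any effect requires activity.

4. Keep other cells in complete medium for two hours with or without 0.2 mM H₂O₂.

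5. Give 20 µM propyl gallate to fed, starved and catalase-treated starved cells, with matched ethanol controls. Expect extra filopodia only in starved cells lacking catalase.

6. Score number apart from length, since propyl gallate adds filopodia without lengthening them.

7. Using the means within each independent repeat, find the fraction inhibited as (starved − starved with catalase) / (starved − fed).

She can argue for H₂O₂ mediation if catalase curbs the response and peroxide recreates it in fed cells. Loss of the propyl gallate enhancement under catalase adds weight. The enzyme stays in the medium, so inhibition would point to extracellular H₂O₂, whereas no inhibition would leave oxidants inside the cell untested.

Support for this scheme comes from one cell line at single doses, so she should determine the enhancement's size herself. She should also present the dismutase explanation as likely rather than proven, because propyl gallate oxidizing in medium could supply peroxide too.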